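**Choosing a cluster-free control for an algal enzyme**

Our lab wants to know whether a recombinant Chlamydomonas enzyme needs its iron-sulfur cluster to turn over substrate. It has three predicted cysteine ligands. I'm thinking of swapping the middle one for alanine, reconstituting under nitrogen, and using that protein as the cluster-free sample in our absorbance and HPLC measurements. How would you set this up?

**Best answer:** Test whether that variant is inactive after reconstitution. In Thermotoga maritima LarE, single ligand substitutions roughly halve as-purified cluster absorbance, yet the reconstituted proteins look nearly normal and retain about two-thirds of the assay signal. Treat that as a risk for your enzyme.

Compare spectra with identically handled wild type before and after reconstitution, then assay anoxically against wild-type dilutions and a blank. If only wild type has a peak and activity, keep your control. If the variant stays active, make the doubles and triple, and take the triple forward, checking its folding, reconstituted spectrum and activity.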